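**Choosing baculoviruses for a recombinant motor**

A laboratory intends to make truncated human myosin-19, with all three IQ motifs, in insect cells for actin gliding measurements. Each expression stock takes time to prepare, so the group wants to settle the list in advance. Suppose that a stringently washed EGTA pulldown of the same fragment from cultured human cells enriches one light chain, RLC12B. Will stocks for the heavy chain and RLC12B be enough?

Prepare a calmodulin stock as well. Heavily washed, calcium-free pulldowns of overexpressed, truncated myosin-19 fail to enrich calmodulin, even though the purified motor needs it for full speed without calcium. Given excess calmodulin, each heavy chain carries about two calmodulins and one RLC12B. A preparation supplied only with the enriched chain will be slow.

Work through the following steps.

1. **Draw up the candidates from two buffers.** Perform one pulldown in 1 mM EGTA and another in 1 mM calcium. Give each a control construct lacking the IQ motifs, and retain light chains enriched in either comparison. For myosin-19, RLC12B is enriched in both, whereas calmodulin is enriched in calcium. Demanding agreement between the buffers would discard the chain that matters most for speed.

2. **Coexpress the three proteins.** Produce the heavy chain together with calmodulin and RLC12B in the insect cells.

3. **Add calmodulin during purification.** This gives a workable preparation, although it does not remove the need for the next step.

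4. **Supply calmodulin again in the assay.** Without added light chain, most filaments fail to glide. With 4 µM calmodulin, expect uniform movement at about three times the speed. Use EGTA here, since calcium slows the motor despite improving calmodulin recovery on beads.

5. **Withhold additional RLC12B from the assay.** On its own it makes gliding uniform while scarcely raising the speed, so a smooth movie is no proof of full activity. Added at 1 µM alongside calmodulin in EGTA, it costs nearly a third of the speed.

This recipe concerns the recombinant fragment, and the light-chain composition of myosin-19 in native tissue is not established. For the planned work, make three baculovirus stocks and set aside enough purified calmodulin for both the purification and every gliding assay.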